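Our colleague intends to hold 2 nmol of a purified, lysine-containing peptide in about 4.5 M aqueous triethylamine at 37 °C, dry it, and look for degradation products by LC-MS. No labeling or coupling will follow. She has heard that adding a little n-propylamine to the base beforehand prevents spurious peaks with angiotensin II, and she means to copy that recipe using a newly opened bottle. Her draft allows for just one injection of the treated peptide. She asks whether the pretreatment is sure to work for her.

Use the pretreatment, but verify it on this peptide. No, it is not sure to work. It leaves no detectable adduct on angiotensin II, and the chemistry should carry over, but the same dose may not suffice for another peptide or bottle.

Without it, trace acetaldehyde in molar triethylamine condenses with the peptide and adds 26.016 Da, even when the reagent is new or distilled. The adduct survives drying and acidic LC-MS, so she could mistake it for a degradation product.

She should mix 12 μmol n-propylamine with 179 μmol triethylamine and enough water for about 40 μL, leave it for 20 minutes at room temperature, and only then add the 2 nmol of peptide.

Alongside it, she should run the peptide in a non-amine base at the same pH, and search both samples for +26.016 Da on the N-terminus and lysines. An adduct in both points to another aldehyde source. She should accept the pretreatment only once her own spectra show that the adduct is gone.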